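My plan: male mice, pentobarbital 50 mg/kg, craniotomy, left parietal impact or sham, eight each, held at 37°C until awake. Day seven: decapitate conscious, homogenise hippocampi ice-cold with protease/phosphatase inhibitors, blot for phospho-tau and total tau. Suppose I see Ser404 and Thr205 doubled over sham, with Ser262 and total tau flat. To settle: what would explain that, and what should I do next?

If this result misled you, an obvious suspect would be pentobarbital, since anaesthesia raises tau phosphorylation, largely through hypothermia. But your shams receive it too, both groups stay warm, and you collect tissue seven days later without anaesthetic. A transient drug effect would have to persist for a week, selectively in injured mice, which is implausible.

Something shams cannot control for is mouse IgG entering injured tissue, because its heavy chain runs near tau at 50 kDa. To mimic your pattern, it would have to contribute strongly to the Ser404 and Thr205 blots while sparing the other two. That is unlikely unless only those two use an anti-mouse secondary, in which case a secondary-only blot would settle it.

The likeliest explanation is a real, site-selective increase in tau phosphorylation caused by the injury. Ser404 and Thr205 are proline-directed sites, whereas Ser262 is not, which points towards GSK-3β, CDK5 or JNK more than general phosphatase loss. Next, probe the same lysates for GSK-3β Ser9 phosphorylation, p35 cleavage to p25 and phospho-JNK, with the corresponding totals. Then test whether inhibiting the implicated kinase prevents the rise after injury.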